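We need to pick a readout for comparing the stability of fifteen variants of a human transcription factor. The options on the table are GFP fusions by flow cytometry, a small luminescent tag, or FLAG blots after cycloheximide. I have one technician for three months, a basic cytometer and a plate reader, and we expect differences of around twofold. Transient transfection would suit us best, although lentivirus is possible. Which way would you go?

I'd use the luminescent tag, such as HiBiT, in a cycloheximide chase. Normalizing each variant to its own time zero removes most differences in transfection efficiency, and twofold changes should be resolvable. Fifteen variants by blot would be laborious and noisy.

Tag the end away from your mutations and known degrons, and use a weak promoter, since overexpression can saturate degradation. Start with 1 to 10 ng of plasmid per 96-well, topped up to 100 ng with carrier DNA. Transfect each variant as one batch and split it across wells.

The next day, add 50 to 100 µg/mL cycloheximide at 8, 4, 2, 1 and 0 hours before lysing everything together. Use white plates, triplicate wells and three independent transfections, with wild type and untransfected cells on every plate. Subtract background, fit half-lives, and confirm the main hits by blot.

Pilot wild type first to set the timing, including an MG132 control. Allow roughly a month each for cloning and the pilot, measurements, and confirmation.

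If the half-life exceeds about eight hours, cycloheximide toxicity becomes limiting. In that case, or if your reader lacks luminescence, use flow with a GFP fusion and a red reference from the same transcript, checking that your cytometer can excite it. Move to low-copy lentivirus only if transient expression proves too variable.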